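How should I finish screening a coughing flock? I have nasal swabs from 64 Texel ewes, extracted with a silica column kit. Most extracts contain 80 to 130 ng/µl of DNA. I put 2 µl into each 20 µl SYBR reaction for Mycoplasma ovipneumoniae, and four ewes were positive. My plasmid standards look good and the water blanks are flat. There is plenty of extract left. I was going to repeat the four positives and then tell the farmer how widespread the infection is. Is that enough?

No. Rerun all 64 extracts both neat and diluted 1:10, especially the sixty negatives.

Sheep nasal extracts can inhibit qPCR enough to wipe out the signal, even after a column. Plasmid standards in clean buffer cannot reveal this. Dilution costs about 3.3 cycles but can relieve a much longer delay, so you may find several times more positives.

1. Check the DNA input. Yours is around 200 ng per reaction, which is a warning sign, although no cutoff is validated and background DNA is not the proven cause.
2. Mix 5 µl of each extract with 45 µl of nuclease-free water. Run 2 µl of this beside 2 µl of neat extract.
3. Call a ewe positive if either well amplifies with the correct melt peak.
4. Where both amplify, subtract neat Cq from diluted Cq. A clean extract gives the magnitude of your standard curve's slope, about 3.3. A clearly smaller or negative value indicates inhibition.
5. Choose your routine dilution by counting dilution-only against neat-only positives. The worst samples have no neat Cq, so an average shift hides them.
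6. For inhibited samples, estimate load from the diluted well and multiply by ten. Check that well with a further dilution or a spike.
7. Test a subset, including negatives, by conventional 16S or nested rpoB PCR, and sequence the products. Related mycoplasmas also give 16S bands.

Tell the farmer that the result measures detectable shedding. Even diluted nasal extracts can miss most carriers. To assess carriage, pass a long swab ventromedially into the nasopharynx, judging depth by the distance from nostril to inner eye corner. That site gives more target, less background DNA and less inhibition.

The evidence for the size of the gain is thin, and your kit may differ. If shifts are near 3.3 and nothing is rescued, stay with neat DNA.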